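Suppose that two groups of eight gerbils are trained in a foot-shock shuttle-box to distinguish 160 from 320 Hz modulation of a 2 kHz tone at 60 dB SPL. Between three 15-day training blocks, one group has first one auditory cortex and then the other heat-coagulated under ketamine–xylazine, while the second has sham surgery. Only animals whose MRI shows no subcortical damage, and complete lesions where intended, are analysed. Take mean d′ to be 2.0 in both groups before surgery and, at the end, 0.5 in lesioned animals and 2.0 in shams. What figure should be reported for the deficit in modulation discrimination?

The index d′ measures how well an animal's responses separate the two sounds, while allowing for its general readiness to jump. The appropriate comparison is the change in lesioned animals against the change in shams, who share the anaesthesia, handling and training schedule. The lesioned group falls from 2.0 to 0.5 and the shams do not change, so the difference attributable to the lesions is 1.5.

Before calling this a discrimination deficit, we should consider whether the lesioned animals might simply have trouble hearing the tones. Gerbils hear well at 2 kHz, and 60 dB SPL is roughly 40 to 50 dB above their threshold. Hearing would have to deteriorate by several tens of decibels for these sounds to become hard to detect. Auditory cortex lesions in rodents generally leave simple tone detection largely intact, because the cochlea, brainstem and midbrain continue to function. The MRI criterion excludes animals with visible subcortical damage, and the unchanged sham performance argues against a meaningful hearing loss from the anaesthesia or surgical approach. A small threshold shift would leave both sounds clearly audible, so it is not a plausible explanation for a fall of this size.

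For a sense of scale, an unbiased animal would be about 84% correct at a d′ of 2.0 and about 60% correct at 0.5. The lesioned animals have therefore lost most of their performance, although their mean remains somewhat above the chance value of zero. The confidence interval should be calculated from the individual animals' changes, with the number retained after MRI stated for each group.

The figure to report is a deficit in modulation discrimination of 1.5 d′ units after bilateral auditory cortex lesions, a 75% reduction in d′ relative to both baseline and shams.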